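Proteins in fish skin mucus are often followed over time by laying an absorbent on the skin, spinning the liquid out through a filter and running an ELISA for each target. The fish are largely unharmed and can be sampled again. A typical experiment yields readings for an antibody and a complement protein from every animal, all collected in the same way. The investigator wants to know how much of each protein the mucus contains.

Follow one protein from skin to plate. It enters the absorbent at concentration C, some stays behind, presumably bound, and the assay sees M = r × C. The recovery r depends on both protein and material. In salmon mucus, medical wipes tend to preserve specific IgM but lose complement C5, gauze does the reverse, and cotton loses both.

Using one material throughout therefore does not bring r near one. A constant r preserves treatment rankings, but it understates concentrations and can push weak samples below detection.

To find r, you need mucus that never touched an absorbent. Scrape about twenty spare fish and split each sample into 300 µL aliquots. Load one onto each candidate material in a 0.45 µm centrifugal filter, and one into an empty filter. Spin them alike, assay them together and convert readings through a standard curve. The unknown C cancels:

Recovery (%) = 100 × absorbent concentration / control concentration.

For each protein, choose the material with high, steady recovery across weak and strong samples. The salmon pattern rests on few products, so test your own.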